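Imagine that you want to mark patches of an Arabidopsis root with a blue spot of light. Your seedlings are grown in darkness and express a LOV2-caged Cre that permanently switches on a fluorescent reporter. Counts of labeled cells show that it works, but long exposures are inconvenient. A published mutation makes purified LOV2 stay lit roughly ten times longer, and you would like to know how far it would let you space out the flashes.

A quick calculation says ten times further apart with the same background, and both halves may be wrong. Recovery mutations often break the cage, so expect roots to accumulate label before any flash. Make several variants, raise them beside the parent for equal times, and count labeled cells with and without illumination. Keep only tight, responsive ones. Then vary the flash spacing, because a fusion's shutoff may shift only modestly. This warning comes from one yeast construct, and others' experience is mixed, so test it in your seedlings.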